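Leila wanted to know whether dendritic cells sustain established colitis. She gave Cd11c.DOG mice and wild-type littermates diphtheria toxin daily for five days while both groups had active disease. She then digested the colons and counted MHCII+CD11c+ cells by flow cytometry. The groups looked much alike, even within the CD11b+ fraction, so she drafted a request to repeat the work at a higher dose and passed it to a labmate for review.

Those counts do not yet justify a higher dose. In inflamed lung, repeated CD11c-directed depletion can leave CD64+ inflammatory dendritic cells (DCs) so far above control numbers that they conceal the entire loss of conventional DCs. The evidence comes from one lung model, so Leila needs to test whether colon behaves similarly.

She should stain for XCR1, CD11b, Mgl2, CD26 and CD64. Macrophages need excluding by several markers together, since rejecting everything CD64+ would also remove the cells in question. She can then count XCR1+ cDC1s, CD26-high CD11b+ cDC2s with their Mgl2+ fraction, and CD26-low CD64+ inflammatory DCs, setting boundaries on colitic controls.

For each subset, depletion is 1 − (mean transgenic count / mean wild-type count), using cells per colon. Changes in non-overlapping subsets, including unclassified cells, must add up to the change in the total.

If conventional subsets fell while inflammatory DCs made up the difference, her dose worked and altered DC composition. If cDC1s persist, she has reason to troubleshoot the toxin.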